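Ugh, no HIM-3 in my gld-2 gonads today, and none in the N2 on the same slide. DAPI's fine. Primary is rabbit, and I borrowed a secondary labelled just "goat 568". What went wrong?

The borrowed secondary is the likeliest culprit. You need anti-rabbit, and "goat 568" could be goat anti-mouse, or even an anti-goat antibody. With N2 blank too, today's result says nothing about gld-2, and gld-2 single mutants should have HIM-3 anyway.

Ask the lender what the original vial says. You can probably also rescue the slide: soak the coverslip off in PBST, wash three times, block again and add a known anti-rabbit secondary at about 1:500 for two hours at room temperature. If it was anti-goat, avoid goat serum and use a donkey secondary. Signal on N2 pachytene chromosomes confirms the diagnosis.

If it stays blank, check these in order:

- The imaging settings may be wrong. Look at any working 568 slide, using excitation near 561 nm and a red emission filter.
- The primary may have gone off or been overdiluted. Try a fresh aliquot on N2 overnight at 4°C, beside a rabbit antibody you trust.
- The antibodies may not have got in, which good DAPI doesn't exclude. If the trusted antibody fails too, fix in 1% formaldehyde for just five minutes, and make sure the slide is fully frozen before cracking it into cold methanol.

Keep the slide dark at 4°C until you can restain it.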